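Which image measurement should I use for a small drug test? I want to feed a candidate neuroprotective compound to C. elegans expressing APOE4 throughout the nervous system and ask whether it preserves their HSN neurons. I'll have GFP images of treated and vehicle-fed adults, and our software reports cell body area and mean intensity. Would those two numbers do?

Not on their own. Soma appearance can shift independently of function: deleting ptl-1 makes it larger and dimmer with no rise in bagging, where larvae hatch inside the mother. Axon path tracks bagging in APOE4 and ptl-1 strains, so it is worth trying, although it isn't established for compounds.

Run control and APOE4 worms, each with vehicle and drug. Split each group, leaving one part fertile for bagging counts. Give the other FUdR from mid-to-late L4, in case internal larvae distort the neuron.

On the third day of adulthood, photograph about 80–100 worms per group lying squarely on their sides. With filenames coded, follow each axon from soma to vulva. One ventral segment is normal, as are two meeting at a right angle. An additional roughly 90° turn, an unusual roughly 45° stretch or an anterior hook is abnormal. Test the proportions by chi-squared.

Tally blebs, beads and missing processes or cells too, separately. APOE4 dims GFP, so verify absences another way, trying DIC first. Keep only readouts that match the bagging order, drug-only group included.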